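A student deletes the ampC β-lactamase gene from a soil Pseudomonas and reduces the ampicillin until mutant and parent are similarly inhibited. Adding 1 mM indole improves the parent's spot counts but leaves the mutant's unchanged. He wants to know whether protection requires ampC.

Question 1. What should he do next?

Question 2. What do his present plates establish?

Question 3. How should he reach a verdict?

Answer 1. He should vary indole for both strains, using 0, 0.1, 0.25, 0.5 and 1 mM, with and without ampicillin. If the mutant stays unprotected, he adds 0.05 mM, 2 mM if tolerated, and neighbouring ampicillin doses.

Answer 2. They show only that mutant protection went undetected at 1 mM. Mutations can raise or lower the dose needed. Evidence for this is qualitative, so he must measure any shift himself.

Answer 3. Reproducible protection anywhere excludes a strict requirement. A flat curve, rescued by complementation, supports one across the tolerated doses tested.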